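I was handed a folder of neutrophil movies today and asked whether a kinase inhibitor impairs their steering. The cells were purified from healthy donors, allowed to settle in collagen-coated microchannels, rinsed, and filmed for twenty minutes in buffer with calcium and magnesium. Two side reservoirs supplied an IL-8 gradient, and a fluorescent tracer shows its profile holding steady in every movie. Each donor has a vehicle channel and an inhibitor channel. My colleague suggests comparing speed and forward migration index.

The rinse makes me pause, so I should ask what supplies the directional signal. When neutrophils are tracked around thrombi, replacing blood with buffer or stopping flow slows them and erases their upstream preference. The likely reason is that thrombi need arriving platelets to keep releasing attractant. For that experiment, I would want movies taken during uninterrupted blood perfusion at about 100 s⁻¹.

Here the attractant comes from a reservoir. There are no thrombi to keep growing, and the tracer shows that the device held its gradient during filming. The rinse did not remove the source, so buffer is a suitable medium and my colleague's analysis is the right one.

I will track cells using identical rules in both channels. Speed is path length divided by elapsed time, and forward migration index is net displacement up the gradient divided by path length. After confirming that vehicle cells move toward IL-8, I will average each measure per channel and compare inhibitor with vehicle within donors. I can use these movies as they are.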